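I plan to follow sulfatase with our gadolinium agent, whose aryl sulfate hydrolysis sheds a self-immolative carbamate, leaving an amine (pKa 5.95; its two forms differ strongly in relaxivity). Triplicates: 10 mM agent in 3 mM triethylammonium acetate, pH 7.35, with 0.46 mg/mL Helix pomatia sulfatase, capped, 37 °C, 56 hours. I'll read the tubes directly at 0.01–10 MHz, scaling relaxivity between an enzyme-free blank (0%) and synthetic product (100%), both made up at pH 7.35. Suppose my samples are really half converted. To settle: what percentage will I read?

I should not expect to read 50%. The figure could be far off, even outside 0–100%, because the reaction will acidify the samples while the standards stay at pH 7.35.

Triethylammonium acetate barely buffers here, since its pKa values are about 4.8 and 10.7. Each hydrolysis releases one proton, and the carbamate adds CO2, which the cap retains. Half conversion therefore gives 5 mM strong acid, with little to absorb it except 5 mM new amine and 3 mM acetate. The enzyme protein contributes little. A rough proton balance puts the final pH near 5.1.

At that pH, almost 90% of the product is protonated, compared with about 4% in my standard. Because the two forms differ strongly in relaxivity, the standard represents the wrong species. Assuming the intact agent is insensitive to pH, the reading will be roughly 50% × (product at pH 5.1 − blank)/(product at pH 7.35 − blank), using relaxivities at each frequency. If protonation moves the product further from the blank, I will overestimate conversion. If it moves the product towards or past the blank, I will get a low or negative value. An exact number needs those relaxivities.

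I will use about 100 mM HEPES in samples and standards alike and confirm the final pH. Alternatively, I can return each tube to pH 7.35 before reading it and correct for dilution.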